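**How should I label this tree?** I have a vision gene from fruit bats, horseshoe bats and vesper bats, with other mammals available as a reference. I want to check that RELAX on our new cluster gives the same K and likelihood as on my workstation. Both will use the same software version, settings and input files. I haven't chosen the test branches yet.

**Best answer:** Version differences would be most people's first concern, but yours match. The natural choice, labelling all bats, gathers several groups under one estimate, and such estimates can conceal opposing changes. Your families may well differ, and one could drive K significantly above 1 while another is relaxed. That misleads anyone who reads the result as describing selection throughout the clade.

Your question, however, is whether two computers agree. Any conflict among the families is present identically in both inputs, so both machines have the same fitting problem to solve.

Separate subclade tests are needed for claims about intensification or relaxation, and you are making neither. Label all the bat branches as test and the other mammals as reference, run that file on both machines, and compare K and log-likelihood within numerical tolerance.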